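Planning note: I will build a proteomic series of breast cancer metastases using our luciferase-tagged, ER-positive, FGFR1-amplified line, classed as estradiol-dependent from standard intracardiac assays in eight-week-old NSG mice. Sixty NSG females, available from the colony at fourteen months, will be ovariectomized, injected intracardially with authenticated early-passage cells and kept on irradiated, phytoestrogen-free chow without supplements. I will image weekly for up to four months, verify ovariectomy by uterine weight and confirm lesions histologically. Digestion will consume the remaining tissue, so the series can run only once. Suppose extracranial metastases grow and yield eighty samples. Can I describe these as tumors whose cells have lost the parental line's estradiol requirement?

We should start with what the dependence label means: these cells needed estradiol to form metastases in eight-week-old mice. To infer that they have changed, we need the unchanged parental cells to be unable to grow in our new hosts too. The strain and injection route match, but our animals are fourteen months old, and we have no such result at that age.

Some alternatives are already handled. Authentication and early passage make a wrong or drifted line unlikely, histology excludes imaging artifacts, and the chow removes dietary estrogens. Uterine weight should expose ovarian remnants or substantial systemic estrogen, although it says less about local exposure within a lesion.

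Age is harder to dismiss. It changes marrow fat, bone turnover, extracellular matrix, inflammation and stromal growth factor supply in the places these cells settle. That matters particularly for an FGFR1-amplified line, because FGF signaling can sustain proliferation and ER activity when estrogen is scarce. We don't know that aged NSG tissues provide enough of this support, but if they do, ordinary parental cells could grow there and still require estradiol when returned to a young mouse. Selection of independent cells over four months is also possible, and both explanations predict the growth we are supposing.

Eighty samples cannot separate them, since all come from aged hosts. Nor can the proteomes, because altered ER or FGFR signaling could be either an acquired trait or a reversible response to the surroundings. Digesting everything would destroy the cells needed to find out.

Claiming a lost requirement therefore risks attributing to the cells something the host supplied. We should describe these as metastases growing in aged, ovariectomized mice without estradiol supplementation. Before digestion, we should cryopreserve viable cells from representative lesions, and make the stronger claim only if, in young ovariectomized mice with and without estradiol, they grow unsupplemented while parental cells tested alongside them do not.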